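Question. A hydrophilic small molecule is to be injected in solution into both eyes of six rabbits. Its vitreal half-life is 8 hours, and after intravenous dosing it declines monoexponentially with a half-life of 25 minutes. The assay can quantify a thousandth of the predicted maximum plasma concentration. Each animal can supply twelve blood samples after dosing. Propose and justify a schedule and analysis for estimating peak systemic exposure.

Model answer. Dilution of a small ocular dose in the whole body raises the question of detection, but this assay has ample range.

The weaker point is that the schedule must catch an arrival, while the available rate describes a departure. If material waits somewhere along the way, its source empties just as quickly, yet it appears at the destination later and more gradually.

Here the source is the vitreous and the destination is plasma. Connecting them directly predicts a peak near 2 hours, which invites spending nearly every sample on the first morning. An intermediate stage as slow as vitreal elimination would move the peak to about 12 hours. The morning samples would then all fall on the rise, and their highest value would understate the maximum.

Such delays can occur even with rapidly cleared molecules. However, findings vary between laboratories, and some drugs peak well within one vitreal half-life, so the design must test both possibilities.

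I would simulate direct transfer alongside a model with a transit compartment, starting its rate at the vitreal value of 0.087 per hour and varying it threefold each way. The transit versions peak between roughly 7 and 20 hours. I would therefore sample at 0.5, 1, 2, 4, 6, 9, 12, 16, 20, 24, 36 and 48 hours, covering both windows and a tail of six vitreal half-lives.

For analysis, I would fix the vitreal and intravenous parameters and fit the transit rate to the new plasma data. I would then compare the rise, peak and tail with and without transit, and report the maximum from the model that follows all three.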